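Dear student,

A cold spin is supposed to clear debris from a protein sample. But particles of the signalling protein BAFF, mixed with their receptor, precipitate on ice. Nobody knows why, and whoever discards that pellet loses almost all the complex.

Likewise, precipitating serum proteins with solvent can weaken metabolite signals, probably because some metabolites cling to the proteins. Acidifying beforehand helps. The chemistry differs, but both routines treat something wanted as waste.

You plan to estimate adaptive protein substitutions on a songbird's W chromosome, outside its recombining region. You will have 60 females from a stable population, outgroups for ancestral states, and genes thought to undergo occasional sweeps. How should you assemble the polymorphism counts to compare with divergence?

Your pellet would be the variants above 75%, which people habitually drop. In simulations without recombination, these reveal mildly deleterious mutations being swept to fixation. I suspect that dropping them would shrink your non-adaptive baseline and overstate adaptation.

Your discard may also contain beneficial variants, though, so examine it before reclaiming it. Calculate non-synonymous/(synonymous + 1) below 15%, at 15–75% and above, bootstrapping whole sequences. With sweeps, a clear fall from the first class to the second points to hitchhiking: count everything unfixed from 15% onward. No fall, plus excess non-synonymous variants at the top, suggests rival beneficial lineages: stop at 75%. Dominant background selection can depress both estimates, so send me both, with their counts.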